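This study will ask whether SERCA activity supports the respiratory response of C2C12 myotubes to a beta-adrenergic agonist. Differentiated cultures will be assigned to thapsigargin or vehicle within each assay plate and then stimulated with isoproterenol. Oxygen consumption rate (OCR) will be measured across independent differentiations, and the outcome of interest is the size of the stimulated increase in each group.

Thapsigargin will be injected during acquisition so that every well has an untreated reference. In primary mouse UCP1-knockout brown adipocytes, an hour at 5 μM increases resting OCR without decreasing the isoproterenol peak. Subtracting the rate just before stimulation then gives the appearance of inhibition. The effect has not been established for myotubes, so this analysis will test for it directly.

Three levels will be extracted per well. B0 is the stable OCR before any addition. B1 is the OCR after one hour of recording with thapsigargin or vehicle. P is the peak after isoproterenol. Two responses will be calculated:

Response from the pre-drug baseline = P − B0.

Response from the post-drug baseline = P − B1.

Both responses, the shift B1 − B0, and P will be compared with vehicle on the same plate. A reduction confined to P − B1 will be attributed to a raised baseline. Parallel wells will receive FCCP to determine whether P has reached maximal respiration.

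Preservation of P − B0 will not be taken as proof of SERCA independence, because the inhibitor may contribute respiration of its own while eliminating a pump-dependent portion. Independent evidence will come from Atp2a2 knockdown for 72 hours and, in separate cultures, 20 μM BAPTA-AM for one hour. These results will count only where reduced expression and intracellular calcium buffering are verified. They will be interpreted jointly, particularly as myotubes also express SERCA1, which could compensate for lost SERCA2. Survival of the response under both treatments will weigh against a major SERCA contribution.

The decision rules are fixed in advance. If thapsigargin does not shift the baseline, the conventional P − B1 will be used. If P falls, toxicity must be excluded and dependence independently confirmed. If the baseline rises while P is maintained, both responses will be reported, and the conclusion will be deferred until the knockdown and chelation experiments are complete.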